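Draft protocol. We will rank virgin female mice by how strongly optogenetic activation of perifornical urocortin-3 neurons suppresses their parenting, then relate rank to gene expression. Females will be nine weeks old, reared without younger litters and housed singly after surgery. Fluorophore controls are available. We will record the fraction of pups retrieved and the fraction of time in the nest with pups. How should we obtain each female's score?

Comments. An individual score needs a reference measurement, and obtaining this one gives the animal practice. Where practice makes a behaviour harder to disturb, taking the reference first can remove the susceptibility you meant to rank.

Your reference is an unstimulated pup test. If it comes first, it can establish parenting that this stimulation no longer overrides, probably through learning, although the evidence is slender. Scores would be pushed towards zero, and you would sequence susceptible females as resistant ones. Put the reference in the middle.

1. Keep all females away from pups until testing, including during tether habituation.
2. Run laser ON, OFF, ON on consecutive days, identically in controls. Use two pups for five minutes, stopping at any bite. Expect the deficit mainly on day three.
3. For each measure, calculate d as OFF minus second ON. Subtract the control mean of d, divide by its pooled within-group standard deviation, and average the two results. Higher scores mean more suppression.
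4. Compare the groups during OFF, since lingering suppression would shrink scores.
5. This score is unvalidated, so before sequencing, check that it varies more among stimulated females than controls and agrees with changes in retrieval latency.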